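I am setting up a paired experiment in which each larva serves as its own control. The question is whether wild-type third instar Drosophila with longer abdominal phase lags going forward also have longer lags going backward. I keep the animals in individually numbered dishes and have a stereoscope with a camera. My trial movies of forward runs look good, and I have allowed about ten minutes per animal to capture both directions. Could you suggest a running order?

Film forward crawling first. Then tie one filament of dental floss around the same larva's thorax and keep it there for the backward recording. Without it, most of your pairs will be incomplete: reversing takes up less than 1% of a larva's time and rarely lasts beyond two waves. Tapping the head provides only a momentary stimulus, whereas the constriction persists and brings on bouts of 3–10 waves.

1. Rehearse on spare animals. Nobody has documented the best knot, tension or success rate, so count how many respond before fixing your sample size.

2. Put an untied larva on a thin coat of 0.8% agarose and invert the dish to see its denticle bands. Give it 30 seconds, then capture 1–2 minutes at 30 frames per second.

3. Rinse and blot it. Guide an overhand loop of the single filament over its head, stopping short of the first abdominal band. Draw it in until the thorax is indented but uncut, and clip the ends.

4. Repeat the recording with the loop on. Slippage or a lack of reversals calls for slightly more tension. If the waves stop altogether, start over with another animal and a gentler knot.

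5. From both movies, pick straight sequences of at least three waves, looking especially for sideways bending in the backward ones.

6. Extract band-to-band lengths for A1–A7. At A7's dominant frequency f, calculate multitaper coherence with A7 and verify significance. Divide unwrapped phases in degrees by 360f and regress against segment number. The slope's magnitude is the delay per segment.

7. Divide that delay by the period, 1/f, before pairing values, because backward cycles last roughly twice as long.

Call the second condition constriction-induced. Its abdominal phases appear to match those of isolated nervous systems, though the evidence is modest. Direction and constriction change together here, so do not attribute speed differences to direction alone, and leave out thoracic movement and reversal frequency.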